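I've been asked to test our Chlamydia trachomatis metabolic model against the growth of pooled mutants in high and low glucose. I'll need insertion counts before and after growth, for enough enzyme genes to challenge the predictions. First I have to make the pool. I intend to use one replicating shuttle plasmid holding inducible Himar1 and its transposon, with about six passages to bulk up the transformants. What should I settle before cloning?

Everything downstream needs living transformants at passage six, so the allele comes first. My instinct is C9, for coverage. But there is a C. trachomatis strain in which C9 transformants are gone by about then, without ever seeing inducer. Getting transformants would therefore reassure me too early.

E137K carriers keep expanding and do make insertions. I'll clone that allele with tet promoter and riboswitch A control, and follow a few uninduced lines against empty vector under backbone selection. Once they keep pace and induction adds distinct insertions, I'll make the glucose pools.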